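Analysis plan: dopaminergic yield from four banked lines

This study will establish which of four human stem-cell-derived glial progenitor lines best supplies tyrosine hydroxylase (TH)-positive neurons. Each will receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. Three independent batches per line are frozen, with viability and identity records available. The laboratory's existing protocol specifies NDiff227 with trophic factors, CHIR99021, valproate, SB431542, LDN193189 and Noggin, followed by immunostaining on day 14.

Lines will be compared primarily in B27/Neurobasal without the five-component cocktail. The existing medium is expected to depress TH efficiency roughly tenfold in glial progenitors, largely through its base and CHIR99021, and could make every line appear unusable.

All wells will receive 2 µg/mL doxycycline from the day after transduction onward. Conversion medium will replace glial medium on day 3 and contain GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and dibutyryl-cAMP (0.5 mM). Because supporting evidence is limited, both bases will be crossed with the whole cocktail, the cocktail minus CHIR99021, and no cocktail.

The primary outcome is TH-positive cells per well at equal seeding density. The secondary outcome is TH/TAU double-positive cells divided by all TAU-positive cells. Wells will be averaged within each batch, and batches will serve as replicates. TAU yield alone will not guide selection, since it responds little to these medium changes.

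Ki67 and GFAP will quantify dividing cells and residual glia. The selected line must also show DDC expression and potassium-evoked dopamine release.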